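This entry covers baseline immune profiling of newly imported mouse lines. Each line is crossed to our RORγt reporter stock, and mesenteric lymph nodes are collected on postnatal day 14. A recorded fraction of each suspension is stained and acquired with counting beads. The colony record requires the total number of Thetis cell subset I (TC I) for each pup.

1. Gate live, single, CD45+ lineage-negative CXCR6− events to clear away unrelated populations.
2. Leave RORγt ungated. TC I express it so faintly that demanding signal nearly halves the count, and a RORγt-Cre fate map misses most of the remainder.
3. Accept all MHCII-high NCAM1+ events, because NCAM1 distinguishes TC I from conventional dendritic cells.
4. Enter events × (beads added ÷ beads acquired) ÷ fraction stained, which scales to the whole sample.
5. Log reporter positivity separately, since lines could differ in expression without differing in cell number.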